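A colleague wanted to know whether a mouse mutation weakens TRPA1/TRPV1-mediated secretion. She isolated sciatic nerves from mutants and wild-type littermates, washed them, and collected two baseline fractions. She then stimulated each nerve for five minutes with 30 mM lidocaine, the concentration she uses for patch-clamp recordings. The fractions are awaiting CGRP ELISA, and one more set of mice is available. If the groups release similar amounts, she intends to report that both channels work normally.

Similar release would not support that conclusion. She should stimulate the remaining nerves with 10 mM lidocaine, where losing either channel removes over 90% of the response.

Going up to 30 mM lowers wild-type release and recruits channel-independent release, partly supplied by internal calcium stores. The genotypes converge, so even nerves lacking both channels can look normal. The channels may still contribute, but her comparison cannot reveal their loss.

For the repeat, she should dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL in carbogen-gassed synthetic interstitial fluid (SIF) containing 1.5 mM calcium, and confirm pH 7.4. After a 30-minute wash at 32°C, each nerve spends five minutes each in SIF, SIF, lidocaine and SIF at that temperature. She should subtract the second fraction's CGRP from the third's and compare genotypes by Mann–Whitney test. Each nerve gets one stimulus, because responses can desensitise.

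Near-complete loss would show impairment without distinguishing one affected channel from two. Although 10 mM is not a proven optimum, it is the right use of her remaining tissue.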